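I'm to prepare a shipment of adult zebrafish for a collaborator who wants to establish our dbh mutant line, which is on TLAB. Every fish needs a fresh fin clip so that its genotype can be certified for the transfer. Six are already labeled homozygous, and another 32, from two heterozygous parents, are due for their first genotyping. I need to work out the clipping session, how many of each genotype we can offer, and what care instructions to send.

I should have about fourteen homozygotes: the six labeled ones plus a quarter of the 32, since they reach adulthood in Mendelian proportions. That makes the bath my main concern. If I simply use our standard 0.16 mg/ml tricaine, I may end up certifying dead fish. Adult homozygotes often die after clipping at that strength and survive 0.08 mg/ml. I have only anecdotal grounds for this, covering one allele on TLAB, and no explanation for it.

The labeled six get 0.08 mg/ml. I'll have tubes and recovery tanks ready so that exposure is short, and I'll handle them gently. I'm looking for no response during the clip, followed by recovery and survival.

I can't pick out the homozygotes among the other 32, so they also get the half dose, right from the start. I can't take for granted that it will put their siblings under, which means checking each fish before I cut. My sheet needs columns for depth, exposure time, recovery and death, filled in before I see any genotypes. Then I'll compare the groups. If that looks good, I'll try this dose first whenever an untyped tank might hold homozygotes.

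Could I just nudge it up if a fish stays responsive? No, because those two doses only loosely mark what the mutants tolerate, and I don't know that anything between them is safe.

The care sheet should give the dose and mention that homozygotes seem sometimes to die during or soon after mating. Both labs should tally such deaths by genotype. If homozygotes fare worse, we should first try maintaining the line with heterozygotes, using spares and minimal handling for essential homozygote crosses. I can't promise that will help.

I'll stick with 0.08 mg/ml if the fish go fully under and the homozygotes live. If anesthesia is too light or the deaths are mostly homozygotes, I'll clip no more until our vet and I have reviewed the anesthetic and handling.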